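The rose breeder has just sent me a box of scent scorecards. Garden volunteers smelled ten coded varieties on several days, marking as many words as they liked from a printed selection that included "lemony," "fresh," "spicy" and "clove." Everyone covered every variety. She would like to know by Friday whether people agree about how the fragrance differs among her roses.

My first thought is to correlate the volunteers' word rates. But suppose one marks "lemony" for the first rose and "spicy" for the second, while another marks "fresh" and then "clove." Both noticed a contrast, and I would miss that. Could I subtract everyone's usual rate for each word? No, their contrasts would still involve separate words.

What I can compare is how far apart each person puts the roses. I'll discard cards reporting no scent and work out personal word proportions by variety. For each of the 45 variety pairs, I'll take the square root of the summed squared differences in that person's proportions. Then I'll correlate these distance lists for every two volunteers and average the coefficients.

A low value might just be noise, so I'll see whether random halves of each person's cards give similar distances. A high one might merely separate faint roses from strong ones, so I'll look within those groups.

I can claim only agreement on which roses smell relatively similar. This method has scant validation, so I'll suggest checking it with side-by-side difference ratings.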